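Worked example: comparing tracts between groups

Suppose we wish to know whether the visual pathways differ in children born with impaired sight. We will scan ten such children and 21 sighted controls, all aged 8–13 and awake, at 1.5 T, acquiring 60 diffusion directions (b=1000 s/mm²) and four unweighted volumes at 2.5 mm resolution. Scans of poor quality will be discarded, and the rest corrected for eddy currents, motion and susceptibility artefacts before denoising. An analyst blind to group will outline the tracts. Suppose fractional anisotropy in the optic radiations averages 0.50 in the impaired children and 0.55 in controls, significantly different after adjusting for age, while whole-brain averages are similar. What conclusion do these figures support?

If this difference were misleading, the likeliest cause would be something that survives quality checks and blinding. Residual head motion is one candidate, since impaired children might move differently and correction is imperfect. However, motion would have to shift anisotropy by about 9% in the optic radiations while leaving the whole-brain average unchanged. Its effects are usually widespread, and poor scans have been removed, so this is unlikely. Comparing the motion estimates between groups would be an easy confirmation.

Partial volume is another candidate. A thinner tract sampled at 2.5 mm includes more neighbouring tissue or ventricular fluid, which can lower anisotropy however blind the analyst is. The radiations are several voxels across in much of their course, so this probably contributes only part of the gap. Any such contribution would also reflect a real anatomical difference, affecting the interpretation more than the finding.

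The figures therefore support lower fractional anisotropy in the optic radiations of children with congenital visual impairment, by about 0.05, without a comparable brain-wide change. This is consistent with altered development of the visual pathway. It does not distinguish among myelination, axon packing and tract size, or establish that reduced visual experience caused the difference.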